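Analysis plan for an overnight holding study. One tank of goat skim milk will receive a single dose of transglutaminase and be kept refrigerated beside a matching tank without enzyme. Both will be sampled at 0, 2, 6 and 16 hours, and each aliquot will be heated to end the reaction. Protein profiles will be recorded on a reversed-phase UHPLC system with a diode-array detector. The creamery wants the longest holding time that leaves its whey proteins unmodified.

The primary outcome will be whey monomer remaining on a gel. A flat UHPLC trend cannot establish an acceptable holding time, because reversed-phase whey peaks may persist or rise during cross-linking even though monomer is being used up. Co-eluting reaction products are the likely reason. UHPLC relies on the same separation principle as conventional reversed-phase HPLC, so sharper peaks are no guarantee. We do not know the bias for goat milk on this column, and will check for it by comparing the two separations.

Controls. Each treated aliquot will be paired with enzyme-free milk held equally long and heated identically. An unheated portion will show the effect of the stopping step.

Chromatography. For each whey protein, we will plot treated area divided by paired control area against time. Values above one, beyond repeatability, will be flagged as interference. Values close to one will remain undecided. Casein peaks will serve to track the reaction.

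Electrophoresis. All time points, including those with steady peaks, will be loaded at equal dilution on non-reducing 4–20% SDS-PAGE gels with milk protein standards. Using calibrated densitometry, we will calculate the fraction remaining as treated monomer divided by control monomer. A progressive decline will be read as modification regardless of the chromatograms. Persistent bands do not establish native folding. Size-exclusion chromatography will not replace the gel, since casein monomers overlap whey proteins there.

Bulk check. Aliquots will be brought to pH 4.6 and passed through 0.45 µm filters. Dumas nitrogen in the filtrate, corrected for dilution and non-protein nitrogen, will be multiplied by 6.38 and expressed relative to the control. A gel of the filtrate will check for soluble cross-linked material that would inflate this total.

Decision. We will agree on a tolerable loss beforehand and recommend the longest hold for which the independent measurements are precise enough to exclude a greater one. Times supported only by UHPLC will be listed as unverified.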